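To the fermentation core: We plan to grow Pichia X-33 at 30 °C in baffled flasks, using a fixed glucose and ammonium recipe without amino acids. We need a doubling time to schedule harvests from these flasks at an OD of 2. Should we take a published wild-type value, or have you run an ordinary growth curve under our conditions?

Reply: You are relying on an old laboratory stock with a wild-type label. Such stocks can hide defects, which mislead when their behaviour is taken to represent the species. X-33 descends from GS115 and has a faulty His4 enzyme and over 70 other mutations. It grows slowly without histidine, so a maximum rate calls for supplementing both preculture and culture, and a wild-type rate calls for Y-11430.

Your timetable, however, concerns this very strain in this very medium. Any slowing will also occur in the flasks you harvest, and belongs in the number. Choose the growth curve, with your recipe unchanged. We will sample replicate flasks hourly and divide ln 2 by the exponential slope of ln(OD).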